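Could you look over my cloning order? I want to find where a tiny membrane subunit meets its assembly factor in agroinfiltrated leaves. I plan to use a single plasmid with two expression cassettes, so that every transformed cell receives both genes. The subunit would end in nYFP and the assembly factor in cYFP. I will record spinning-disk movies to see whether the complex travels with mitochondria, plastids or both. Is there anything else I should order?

Order the plasmid with the fragments exchanged, plus both pairings with the subunit's tag moved to its N terminus. Add two constructs expressing the subunit alone, with a complete fluorescent protein at one end or the other.

A shared plasmid delivers both genes, but the location you film can still depend on the tags. The small membrane protein P3a shows how much. When it and its partner P17 are tagged C-terminally, their complex lights up plastids and mitochondria with cYFP on P3a, and plastids alone with nYFP there. P3a homodimers are mitochondrial with N-terminal tags and associated with the endoplasmic reticulum with C-terminal ones. Your subunit could likewise give a bright, convincing movie with a compartment missing.

Infiltrate the four split constructs side by side with mitochondrial and plastid markers and your usual negative controls. A short inoculum dilution series is inexpensive insurance. Pick cells to film without regard to marker overlap, and present each construct's pattern, calling any site unique to one of them tentative. Expand the order to six plasmids before booking the microscope.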